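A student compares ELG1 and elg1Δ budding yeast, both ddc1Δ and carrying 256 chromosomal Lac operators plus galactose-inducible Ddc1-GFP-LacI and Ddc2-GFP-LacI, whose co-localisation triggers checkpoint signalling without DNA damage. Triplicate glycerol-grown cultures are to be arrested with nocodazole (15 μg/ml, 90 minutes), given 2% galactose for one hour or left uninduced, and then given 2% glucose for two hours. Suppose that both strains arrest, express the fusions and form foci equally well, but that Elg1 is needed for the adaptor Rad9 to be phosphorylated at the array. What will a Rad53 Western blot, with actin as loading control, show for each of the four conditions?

I'll start with the route to the band shift. The array brings Ddc1 together with Ddc2–Mec1, Mec1 phosphorylates Rad9, and phosphorylated Rad9 recruits Rad53 for activation. The alternative adaptor, Mrc1, works at replication forks, so it should offer little bypass in arrested cells.

Could the need for Elg1 be an artefact of having only tagged Ddc1? The fusion would have to behave differently in the two strains, yet both carry it and form foci equally well, and the Rad9 defect is given. That might limit extrapolation to natural damage, but it doesn't change this blot.

Next I wonder what else the additions do. Glucose represses the galactose promoter, so the signal could fade if the fusions vanished within two hours. However, repression leaves existing protein in place, and growth in glycerol allows prompt induction beforehand. Arrested cells won't dilute the fusions by division, so I expect signalling to persist. Nocodazole, with its DMSO carrier, is present in every culture and chiefly engages the spindle checkpoint. Any Rad53 modification from the arrest should be slight beside full activation, and the uninduced lanes would reveal it.

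I therefore expect induced ELG1 cells to show a clear ladder or smear of slower-migrating, phosphorylated Rad53. Uninduced ELG1, uninduced elg1Δ and induced elg1Δ cells should each show essentially one fast-migrating band, with at most a faint shift. Actin should be similar in all four lanes.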